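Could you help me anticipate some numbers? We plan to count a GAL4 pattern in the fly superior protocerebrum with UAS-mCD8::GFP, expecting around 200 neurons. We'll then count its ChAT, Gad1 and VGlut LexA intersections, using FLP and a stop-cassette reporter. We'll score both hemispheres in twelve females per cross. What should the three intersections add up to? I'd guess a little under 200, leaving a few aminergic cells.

Your guess pictures one collection being sorted into bins, but you will really have four collections, each labelled in its own animals. Parts are bound to stay within a total only when they all come from it and don't overlap. Sharing a driver doesn't establish either condition.

Any neuron visible with the stop-cassette reporter but not with mCD8::GFP will push your sum upwards. That would enlarge the transmitter shares and could erase your supposed aminergic remainder, or make it negative.

I can't predict your sum, but don't treat 200 as a ceiling. Flip-outs can apparently label many cells outside the counted parent, and totals nearing twice the parent are possible. The evidence is narrow and the cause unknown, so your line may behave differently.

Count all four genotypes under the same conditions. If the sum is clearly too high, stain the intersections for GABA to test overlap, and suspect outside cells if exclusive classes still exceed the parent. Even a sum of 190 wouldn't prove nesting, because missed cells can offset extra ones. For percentages or a remainder, score transmitters within the mCD8::GFP brains, using GABA staining and, if feasible, in situ hybridisation for ChAT and VGlut.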